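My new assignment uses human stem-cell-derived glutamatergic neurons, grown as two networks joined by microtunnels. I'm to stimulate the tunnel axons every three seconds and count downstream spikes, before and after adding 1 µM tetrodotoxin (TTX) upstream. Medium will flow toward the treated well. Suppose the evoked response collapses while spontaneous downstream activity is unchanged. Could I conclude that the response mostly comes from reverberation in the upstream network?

That inference assumes I'd have removed just one thing. Yet my intervention can stop both the suspected contributor and the line that carries my test signal, and it's selective only so long as it stays put. Whenever that is so, successful removal and accidental spread can give the same reading.

The line here is the axon under the stimulating electrode. If TTX gets there, my pulses launch nothing, and I'd credit the upstream network with far too much. Unchanged spontaneous activity wouldn't rescue the argument, since the downstream cells can generate that themselves. Mouse hippocampal cultures lose most evoked responses with upstream TTX, even when the calculated flow ought to exclude it, but keep them when upstream synapses are blocked. Seepage is the probable explanation. I don't know that our human cultures behave likewise, but I couldn't claim reverberation without excluding it.

So I'll quiet the upstream side with CPP plus CNQX, 50 µM of each, which spare axonal conduction. I'll hold the downstream level 2 mm higher, omit the first 20 minutes, and run a sham exchange. Then I'll count spikes 10–300 ms after each pulse on both sides. If upstream responses vanish and downstream ones survive, upstream reverberation wasn't needed. If both fall, I'll check for antagonist leakage before interpreting the loss.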